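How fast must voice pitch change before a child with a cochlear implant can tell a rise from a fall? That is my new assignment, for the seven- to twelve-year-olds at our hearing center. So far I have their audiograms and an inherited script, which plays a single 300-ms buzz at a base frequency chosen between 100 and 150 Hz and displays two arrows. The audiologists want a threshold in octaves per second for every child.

Those arrows invite children to answer "up" for anything high, including steep falls. Varying the base leaves that habit intact, so I will rewrite the script as an odd-one-out task.

Each trial gets one range, from base to base × 2^(rate × 0.3). A reference of random direction precedes its copy and reversal, shuffled, with 300-ms gaps and levels roved only ±3 dB. The child picks the mismatch.

Practice runs at 11 octaves/s until 16 of 20 are right. After several failed blocks I will try 21, and go no steeper. Testing mixes doubling rates from 0.17 to 11, ten trials per rate and direction, then shifts to bracket the child's transition. That may be around 2.5, though evidence is limited and children vary.

I will fit trial-weighted Weibull functions of log rate per target direction, with Gaussian priors of 50 ± 10% for the floor and 0 ± 30% for lapses, because children plateau early. Threshold is where the two fitted accuracies, converted to z-scores, sum to 0.77, and it is unmeasurable if they never do. Finally, I will check each direction for leftover dependence on base frequency.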